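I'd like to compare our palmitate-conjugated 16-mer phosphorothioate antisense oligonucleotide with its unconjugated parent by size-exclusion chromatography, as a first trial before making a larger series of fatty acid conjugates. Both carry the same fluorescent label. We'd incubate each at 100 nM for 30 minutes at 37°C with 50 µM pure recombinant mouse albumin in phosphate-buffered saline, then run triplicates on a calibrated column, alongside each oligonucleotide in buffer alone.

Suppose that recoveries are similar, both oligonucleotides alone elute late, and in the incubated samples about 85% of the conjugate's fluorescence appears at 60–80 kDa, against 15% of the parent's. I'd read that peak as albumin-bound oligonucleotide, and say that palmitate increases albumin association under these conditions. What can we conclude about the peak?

The detector follows the label, so the question is what could carry that label into the 60–80 kDa region. Albumin is about 66 kDa and a labelled 16-mer adds roughly 6–7 kDa, so a complex fits, but alternatives need testing.

During incubation, the palmitate conjugate could assemble into micelles or aggregates. However, it elutes late in buffer alone, which also shows that its charge and extended shape do not place it in the early peak. Aggregation triggered by albumin without binding is implausible at 100 nM, where albumin is in 500-fold excess and offers abundant sites for the lipid.

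The label could instead be carried by another protein, or be cleaved off and then bind albumin. In plasma these would be serious possibilities, but pure recombinant albumin in saline supplies no other appreciable carrier, and substantial degradation of a phosphorothioate in 30 minutes is not expected. Binding through the dye or backbone is available to both compounds, so it is accounted for by the parent comparison. Albumin's own fluorescence is likewise common to both and cannot explain the difference.

On the column, selective sticking could distort the proportions, but recoveries are similar. Complexes could also dissociate as they separate from free oligonucleotide. That would move signal out of the early peak rather than create it, although it means the percentages need not equal the equilibrium bound fractions, particularly for the parent.

At the detector, binding could alter the dye's brightness. Yet the odds of early to late signal are about 5.7 for the conjugate and 0.18 for the parent, a 32-fold difference. Producing that by brightness alone, with the same label and similar recoveries, is not credible.

The peak can therefore reasonably be read as albumin-bound oligonucleotide, with 85% and 15% describing the fluorescence that remains associated through chromatography. Such a result would support the statement that palmitate increases albumin association under these conditions, and the trial should go ahead as planned.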